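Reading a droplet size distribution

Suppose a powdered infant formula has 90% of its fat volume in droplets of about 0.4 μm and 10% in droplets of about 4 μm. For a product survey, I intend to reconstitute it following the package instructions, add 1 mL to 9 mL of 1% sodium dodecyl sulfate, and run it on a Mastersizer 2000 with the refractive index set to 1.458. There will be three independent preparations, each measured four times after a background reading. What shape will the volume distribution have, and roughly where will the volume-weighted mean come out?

The fat starts as droplets embedded in a matrix of lactose and protein. Reconstitution dissolves that matrix and releases them, and the first question is whether some remain in powder fragments or clumps. This could matter, because just 1% of the measured volume in 50 μm fragments would add about 0.5 μm to the mean. However, formula is made to disperse readily, and the tenfold dilution into SDS supplies several times more detergent than protein by mass. SDS displaces interfacial protein and breaks protein bridges quickly, while stabilising the separated droplets. Persistent clumps are therefore unlikely, and slow dispersal would reveal itself as a falling size across the four readings.

The instrument also sees particles other than fat, chiefly casein micelles, which could add apparent volume at the fine end. That excess of SDS largely dissociates them, and any remnants scatter weakly compared with the droplets, so they should shift the result only slightly.

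Large droplets could be left behind by creaming before the aliquot is taken. A 4 μm droplet rises only a few millimetres per hour, roughly, so a freshly mixed sample remains representative. Circulation through the instrument should not break droplets this small. Both sizes lie within its range, and 1.458 is a suitable fat refractive index for the Mie calculation, with water as the dispersant.

The volume distribution should thus be bimodal on the usual logarithmic size axis, with a dominant peak near 0.4 μm holding about 90% of the area and a small peak near 4 μm holding about 10%. The volume-weighted mean, D[4,3], is 0.9 × 0.4 + 0.1 × 4 = 0.76 μm, so a reading of roughly 0.8 μm is expected. The median will stay near 0.4 μm, while the mean falls between the peaks because the small coarse fraction contributes over half of its value.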